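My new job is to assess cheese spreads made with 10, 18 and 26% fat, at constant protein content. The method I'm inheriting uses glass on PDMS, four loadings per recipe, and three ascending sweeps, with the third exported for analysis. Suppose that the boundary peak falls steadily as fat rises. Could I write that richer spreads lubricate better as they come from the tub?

The claim would be about untouched material, while the number would come from material already tested twice. If a test changes things, and changes some samples more than others, a tidy trend may partly be a trend in susceptibility.

What would change here? Sliding probably joins fat droplets into a film that stays on the surfaces and reduces friction. Full-fat spreads are among those that shift more. So my richest recipe could look especially slippery because it breaks most, and I'd be crediting that to the intact product. The trend might still be real, but third sweeps can't tell me.

I'll export everything, and make sure that each loading is a fresh aliquot, equally rested and never run in. The four first sweeps, averaged at each speed, will be that recipe's Stribeck curve. I'll look through them individually for dips, since even these may describe altered material beyond one.

Sweeps two and three get their own averages, and the fractional drop in the peak goes in a column for shear stability. I can write my sentence only if the trend is there in the first sweeps.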